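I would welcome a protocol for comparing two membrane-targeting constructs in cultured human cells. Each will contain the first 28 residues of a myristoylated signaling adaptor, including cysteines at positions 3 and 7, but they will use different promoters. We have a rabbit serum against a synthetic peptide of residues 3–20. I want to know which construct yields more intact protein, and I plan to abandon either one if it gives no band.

Do not discard a construct on that evidence. In human cells, short Plasmodium calpain fusions undergo Gly2-dependent acylation that leaves them intact yet undetected by a serum against their unmodified N terminus. Your serum may fare better, but the designs are similar enough to plan for the same problem. The essential change is to measure protein through a distant tag.

1. Place YFP at the C terminus of each construct and prepare matching G2A versions. G2A prevents myristoylation and any palmitoylation that relies on it.

2. Transfect in parallel, and lyse in RIPA containing 5 mM EDTA and protease inhibitors.

3. Separate equal amounts of lysate by SDS-PAGE, transfer to nitrocellulose and block with 5% milk. Myristate is amide-linked and stays attached throughout.

4. Probe with rabbit anti-GFP, starting at 1:5,000. Record the size and intensity of each band as your measure of total fusion protein.

5. Strip the membrane and reprobe with the peptide serum, starting at 1:250.

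6. Calculate serum intensity divided by tag intensity for every lane. If wild type falls clearly short of its G2A partner, the serum underestimates the wild-type protein. The obstacle could be myristate or palmitate within the peptide region, so this ratio is not a myristoylation assay.

7. Establish acylation directly by labeling cultures overnight with 250 μCi of tritiated myristic or palmitic acid (30 Ci/mmol) in medium with 0.5% serum. Include each single cysteine mutant and the double mutant, since one site can remain labeled when the other is gone.

8. Immunoprecipitate through YFP, then run SDS-PAGE and fluorography. Use non-reducing sample buffer for the palmitate samples to preserve the thioester linkage.

Keep the promoter whose wild-type construct gives the stronger full-length anti-GFP band relative to loading, even if its lane is blank with the peptide serum.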